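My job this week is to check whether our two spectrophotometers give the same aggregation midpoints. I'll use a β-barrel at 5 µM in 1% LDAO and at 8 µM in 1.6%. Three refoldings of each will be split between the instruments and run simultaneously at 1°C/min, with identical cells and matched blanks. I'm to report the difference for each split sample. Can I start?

Two recipes with one ratio: it would be easy to treat them as equivalent, yet opposing concentration effects needn't cancel. The stronger mixture will probably aggregate at a higher temperature, since extra LDAO seems to outweigh extra barrel.

Could that pass for an instrument offset? Only if one machine received stronger samples than the other. But each comparison is between halves of the same tube. Whatever the detergent adds to the midpoint, it adds to both halves, and it disappears when I subtract. I'm drawing no conclusion from the gap between recipes. I'll run the plan as it stands and report the paired differences.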